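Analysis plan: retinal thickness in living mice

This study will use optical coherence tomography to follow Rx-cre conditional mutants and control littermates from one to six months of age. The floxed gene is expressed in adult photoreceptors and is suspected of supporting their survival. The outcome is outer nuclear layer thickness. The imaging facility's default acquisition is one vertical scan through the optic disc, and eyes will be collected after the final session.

Acquisition. We will add a horizontal scan through the disc and log which eye was imaged. Rx-cre can spare patches of cells outside nasal retina. A vertical scan, like a dorsoventral section, would then measure a mixture of mutant and normal photoreceptors and understate thinning.

Regions. Because the nasal bias has been described only qualitatively in a single colony, we will first map target protein in oriented retinas from young mutant littermates, before degeneration. The fully deleted region, expected to be nasal, will be fixed before thickness is analysed.

Primary comparison. Genotypes will be compared within that region at equal distances from the disc, with the mouse as the unit of analysis. Temporal and vertical measurements will be reported separately, since cell-autonomous loss there should shrink roughly in proportion to the fraction recombined.

Endpoint histology. Eyes will be marked before removal and sectioned nasotemporally. Remaining photoreceptors will be stained for the target protein. Positive cells will be classed as unrecombined, and only negative cells as surviving without it.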